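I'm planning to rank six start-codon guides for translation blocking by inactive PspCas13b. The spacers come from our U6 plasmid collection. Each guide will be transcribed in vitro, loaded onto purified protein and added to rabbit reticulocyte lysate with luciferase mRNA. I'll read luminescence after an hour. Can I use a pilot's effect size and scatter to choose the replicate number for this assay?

A pilot can understate an effect when an ingredient is present overall but shut away from its workplace. Location misleads in leaf cells, for instance, where a chloroplast protein can stall before its membrane in darkness, probably lacking a light-made gradient. In mammalian cells, U6 guides are largely confined to the nucleus, so translation blocking looks weak and benefits from exported U1 guides.

Confinement needs a compartment, however, and your lysate has no nucleus. You pipette the loaded protein straight in with the mRNA and ribosomes, so the spacers' history in U6 plasmids has no bearing.

Go ahead with the pilot. Use equal amounts of complex, include a non-targeting guide, and estimate scatter from independently assembled reactions. Then choose enough replicates to resolve the smallest difference between guides that matters to you.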